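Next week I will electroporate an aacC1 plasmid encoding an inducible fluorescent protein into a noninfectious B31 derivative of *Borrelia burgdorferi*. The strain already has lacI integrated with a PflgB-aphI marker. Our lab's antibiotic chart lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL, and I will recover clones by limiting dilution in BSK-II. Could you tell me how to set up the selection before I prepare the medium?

Your lacI strain's aphI cassette changes the gentamicin dose you need. It can push the minimum inhibitory concentration (MIC) up about fourfold, to around 80 µg/mL, so the chart's dose may let untransformed cells through. Leave kanamycin at 200 µg/mL and use no less than 80 µg/mL gentamicin.

That figure comes from a single background, so postpone the electroporation until you have checked yours. Test the lacI strain, an unmarked strain, and an aacC1 carrier in duplicate twofold dilutions spanning 10 to 640 µg/mL. Combine 100 µL of double-strength drug with 100 µL of cells at 20,000 per mL, and incubate at 34°C in 5% CO2. From day four, search at least five dark-field views per well, then read the color several days later. The MIC is the lowest dose leaving red medium and no motile cells.

Select at or above your strain's MIC, staying well below the carrier's. Doubling the MIC is a reasonable, though unproven, cushion. Keep an equally dense no-DNA control throughout, and verify clones by PCR.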